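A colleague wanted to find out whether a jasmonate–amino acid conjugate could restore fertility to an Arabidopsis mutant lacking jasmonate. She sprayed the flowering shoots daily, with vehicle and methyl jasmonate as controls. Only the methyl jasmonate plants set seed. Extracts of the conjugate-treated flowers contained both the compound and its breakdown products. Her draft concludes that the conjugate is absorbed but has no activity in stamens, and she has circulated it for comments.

The conclusion should read "inconclusive," because this procedure would also dismiss jasmonoyl-isoleucine (JA-Ile), the known active hormone. Sprayed JA-Ile gives almost no seed set, and free jasmonic acid performs poorly. Success with volatile methyl jasmonate establishes only that the plants can be rescued.

The extracts do not close the gap. A compound can be absorbed and broken down in outer floral tissues without reaching the anthers at their responsive stage. Such a barrier is inferred from limited evidence, so she should check her own formulation.

She should spray at least six plants per group daily for two weeks with 500 µM JA-Ile, 0.1% Tween-20 vehicle or 440 µM methyl jasmonate, keeping the last group apart. She should score both responding plants and siliques per plant. If JA-Ile fails, reasonable but unvalidated alternatives are application inside buds or COI1–JAZ binding with several JAZ proteins.

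Her candidate merits another fertility test once JA-Ile rescues reproducibly by the identical route. Failure then would indicate lower activity or poorer delivery.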